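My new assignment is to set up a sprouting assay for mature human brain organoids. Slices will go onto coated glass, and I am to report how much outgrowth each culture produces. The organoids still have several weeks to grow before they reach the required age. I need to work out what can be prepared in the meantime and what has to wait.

My instinct is to slice now, before the cores start dying. But then the slices would float for weeks, and such slices fail to attach to coated glass. Even days of floating are enough. Perhaps the cut surface heals over, or perhaps the tissue rounds up, though neither explanation has been checked. I don't need to settle that to plan around it, because fresh slices do attach.

So I can order reagents and book equipment now, while the organoids stay intact. On the day itself, with the glass already coated, I will section at 200–250 µm, let the tissue recover for 1–3 hours in the incubator, and plate.

I should expect some necrosis once they pass roughly 100 days, generally more in unguided organoids than in cortical ones. Cortical slices tend to shed their dead centres, and the rings attach and sprout, so I must remember to save those.

I will score attachment after changing the medium on day two and look for sprouts on day four. Cutting and plating go into my calendar as a single job.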